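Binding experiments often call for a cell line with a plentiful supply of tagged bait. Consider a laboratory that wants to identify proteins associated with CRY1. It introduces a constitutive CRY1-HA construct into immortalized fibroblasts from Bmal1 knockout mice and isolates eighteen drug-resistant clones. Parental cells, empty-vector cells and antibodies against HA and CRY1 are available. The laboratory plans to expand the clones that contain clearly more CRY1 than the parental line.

Selecting by abundance is appropriate here. It becomes unsafe when a stably expressed repressor turns down its own gene and the partners that stabilize it. In cells with an intact clock loop, CRY1 does this by inhibiting CLOCK-BMAL1, and a functional clone can contain less total CRY1 than its parent. Merely lacking rhythms would not exclude that effect. These fibroblasts, however, lack BMAL1 itself, so the complex through which the feedback runs is missing. The ordinary screen proceeds as follows.

1. Grow the clones and both controls in the same medium and culture format, and harvest them at similar density.
2. Lyse the cells with protease inhibitors, measure protein concentration, and load equal amounts. Include parental lysate on every gel.
3. Probe for HA, and discard clones without a full-length product.
4. Probe a parallel blot for CRY1. Use a dilution series to confirm that the signals lie within the linear range.
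5. Subtract background, add the tagged and endogenous signals, and divide the sum by the lane's total protein stain. Divide this value by the corresponding parental value to obtain the fold increase.
6. Repeat with independent lysates, and keep clones whose increase clearly exceeds the variation among controls. Those at or below the parental level can be set aside.
7. Run a small anti-HA immunoprecipitation on the leading candidates to confirm that the bait is soluble and recoverable. Use empty-vector cells to assess background binding.
8. Freeze two or three independent clones at early passage, and check expression again after the length of culture that the experiment will require.

There is no reason to demand a fall in Dbp mRNA in this host. Its expression depends on CLOCK-BMAL1 and is already low, making it a poor guide to the transgene. The blot directly measures what the laboratory needs, which is the amount of intact bait.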